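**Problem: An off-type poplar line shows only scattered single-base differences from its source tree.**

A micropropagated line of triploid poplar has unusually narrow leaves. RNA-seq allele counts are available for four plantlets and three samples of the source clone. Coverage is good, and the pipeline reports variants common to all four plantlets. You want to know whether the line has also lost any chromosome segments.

**Cause:** Mutations arise in individual cells during culture, and new shoots inherit different mixtures of their descendants. Each library may therefore represent a different genotype. Requiring agreement lets one intact plantlet erase even the predominant deletion. Pooling deleted and intact samples equally leaves the lost allele near 1/6, which still looks heterozygous.

**Remedy:** Step 2 matters most.

1. Select sites heterozygous in every source sample, starting with depth above 10 and more than five reads per allele.
2. Compare each plantlet separately with that baseline, plotting allele loss at well-covered sites along the chromosomes. Take your evidence from agreement among neighboring genes. Inspect consecutive runs as well as broad windows, since an event may cover only a handful of genes. Estimate noise by comparing source samples, because differences among plantlets may be real.
3. Restore sites removed by SNP-cluster filters. Within a one-copy deletion, expect fewer heterozygous sites, with fractions moving from 1/3 or 2/3 to 1/2.
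4. Allow partial loss. If a proportion f of cells carries the deletion, an allele unique to that copy has a fraction of roughly (1−f)/(3−f) in RNA. Label regions as shared or sample-specific, and keep both.
5. Sequence a couple of sites per region in genomic DNA to exclude allele-specific expression. Test dozens of plantlets and several organs per plant, with source controls. Loss may be nearly complete in one organ and partial in another.
6. List point markers separately, requiring presence in all replicates and absence from related cultivars. Prefer at least three replicates from different batches, and validate in independent plants.

**Limits:** Some lines are uniform, and evidence on how often plantlets differ is thin, so check your individual plots. Confirm copy number by DNA depth or digital PCR. Boundaries are approximate, unexpressed or homozygous regions are missed, and a deletion need not explain the narrow leaves.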